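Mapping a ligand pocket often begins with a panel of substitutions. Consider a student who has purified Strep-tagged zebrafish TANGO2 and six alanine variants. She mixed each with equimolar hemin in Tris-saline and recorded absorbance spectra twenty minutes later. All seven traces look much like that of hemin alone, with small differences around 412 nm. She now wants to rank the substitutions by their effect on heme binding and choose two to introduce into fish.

Before ranking anything, follow each protein with hemin for six hours in the dark, both with and without 5 mM fresh dithiothreitol (DTT). Scan hourly and subtract equally aged, buffer-corrected hemin-only and protein-only controls. TANGO2-family proteins can take over four hours to develop a Soret peak near 412 nm with ferric hemin, so differences at twenty minutes may be noise. DTT can bring the peak forward and enlarge it. Because evidence for this timing is narrow, find your own plateaus and compare the variants there, under the same condition.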